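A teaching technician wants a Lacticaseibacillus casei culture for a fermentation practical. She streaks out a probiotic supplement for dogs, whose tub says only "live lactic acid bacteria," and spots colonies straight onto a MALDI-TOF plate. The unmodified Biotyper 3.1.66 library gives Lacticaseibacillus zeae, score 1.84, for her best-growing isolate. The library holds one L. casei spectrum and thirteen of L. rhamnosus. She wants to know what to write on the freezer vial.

Question 1. What is the isolate most likely to be?

It is probably L. rhamnosus, the usual identity of directly spotted probiotic isolates that this library calls L. zeae at 1.7–2.0.

Question 2. Wouldn't L. rhamnosus have matched one of its thirteen spectra?

It need not. Even a well-represented species can match a relative best, so the counts do not justify choosing L. casei.

Question 3. What should she do before naming it?

She should start with L. rhamnosus PCR that excludes L. zeae and L. casei, then confirm a positive independently, because evidence for this pattern is limited.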